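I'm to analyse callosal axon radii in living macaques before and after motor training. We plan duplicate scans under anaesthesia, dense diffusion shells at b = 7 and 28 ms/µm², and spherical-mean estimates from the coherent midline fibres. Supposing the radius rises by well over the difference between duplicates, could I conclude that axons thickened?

My yardstick comes from repeating one estimator, and whatever repeats hold constant never enters their scatter. Vaccine researchers meet this when antibody potency shifts, for unknown reasons, between identically immunised rabbit cohorts, a shift invisible within either cohort.

What I hold constant is the assumption that only axons contribute. Simulated glial processes enlarge the estimate, so I might mistake glial change for axon growth. In macaques, that is only a suspicion.

I'll therefore calculate the spherical-variance radius too. It must match under the one-compartment model, but isn't a glia-free substitute: somas cancel while processes still inflate it, usually less. I'll average to a signal-to-noise ratio near 100, test paired differences at each time point, and sweep plausible diffusivities. Agreement wouldn't prove thickening, and a persistent gap would mean reporting both as effective MR radii.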